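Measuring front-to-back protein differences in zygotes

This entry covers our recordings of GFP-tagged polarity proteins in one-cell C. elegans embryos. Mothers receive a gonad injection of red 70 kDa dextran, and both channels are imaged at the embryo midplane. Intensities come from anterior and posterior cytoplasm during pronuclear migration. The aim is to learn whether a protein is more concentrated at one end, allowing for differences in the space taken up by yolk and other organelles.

These measurements are taken in cytoplasm while the pronuclear envelopes are still intact. Dextran becomes a poor reference in the spindle region after the envelopes break down, where it accumulates and polyethylene glycol is the better starting choice. Neither that place nor that stage is sampled here, so use the ordinary dextran correction.

1. Select frames at the same point in migration, because polarity changes as the embryo develops.
2. Subtract background in both channels, because an added offset distorts ratios.
3. Draw anterior and posterior regions away from the cortex and pronuclei. Cortical protein is a separate pool, and the pronuclei exclude this dextran.
4. Apply identical regions to both channels, so that both signals describe the same volume.
5. Divide green by red within each region. This allows for local differences in the space available to soluble molecules.
6. Divide the anterior result by the posterior result, which cancels differences in injected dose and overall expression. A value above one indicates anterior enrichment.
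7. Record one value per embryo, because successive frames are not independent replicates.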